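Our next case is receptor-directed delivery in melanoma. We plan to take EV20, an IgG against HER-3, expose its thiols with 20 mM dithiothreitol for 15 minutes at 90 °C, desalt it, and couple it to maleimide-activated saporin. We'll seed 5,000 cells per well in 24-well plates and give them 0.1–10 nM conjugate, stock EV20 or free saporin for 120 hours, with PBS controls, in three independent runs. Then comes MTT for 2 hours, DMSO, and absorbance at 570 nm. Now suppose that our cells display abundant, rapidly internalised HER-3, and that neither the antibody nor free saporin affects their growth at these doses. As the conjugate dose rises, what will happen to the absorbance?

I start with what the absorbance measures, which is formazan made by metabolically active cells. It will fall if enough saporin reaches the cytosol to stop protein synthesis. Free saporin does nothing at these doses, so any fall depends on the antibody still binding HER-3 and carrying it inside. Leftover dithiothreitol could reduce MTT and hide some killing, but desalting, dilution and five days in medium should make that negligible.

Could the attached saporin obstruct the binding sites? It might, but coupling through hinge thiols normally leaves them accessible, and a modest loss of affinity would only shift the curve when receptors are this abundant.

The step before coupling worries me much more. IgG domains unfold at roughly 60–80 °C, and 20 mM dithiothreitol at 90 °C for 15 minutes is essentially how I would prepare a sample for a reducing gel. It will break the interchain disulfides and also the internal ones exposed by unfolding. The heavy and light chains will separate and largely aggregate, and desalting will not refold them into working binding sites. Their thiols can still react with maleimide, so the coupling could appear successful. A substantial fraction would need to survive to give potent targeting, and I expect almost none to. The stock EV20 control cannot reveal this, because it was never heated.

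Without targeting, I would simply be adding saporin attached to denatured protein, which should behave much like free saporin.

I therefore expect the absorbance to stay roughly flat, near the PBS value, from 0.1 to 10 nM. That would say nothing against HER-3 as a delivery route. I would remake the conjugate using mild reduction, such as a few molar equivalents of TCEP at room temperature to 37 °C, or introduce thiols with 2-iminothiolane. After confirming that the purified conjugate binds HER-3, I would expect a dose-dependent fall.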